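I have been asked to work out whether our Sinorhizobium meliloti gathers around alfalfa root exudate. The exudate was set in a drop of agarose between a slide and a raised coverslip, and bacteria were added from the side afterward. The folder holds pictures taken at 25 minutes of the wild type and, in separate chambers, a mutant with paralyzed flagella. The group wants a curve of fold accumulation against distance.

Ordinarily I would divide by the paralyzed strain, but its density may be almost zero next to the agarose and only level off farther out. That would manufacture accumulation. The incoming suspension probably fails to replace the liquid hugging the gel, and only swimmers get through it quickly. I need a reference that swims but has nothing to respond to, so I'll request wild type around exudate-free drops, also at 25 minutes. After dividing each curve by its own far-field level, I'll take exudate over blank at each distance.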